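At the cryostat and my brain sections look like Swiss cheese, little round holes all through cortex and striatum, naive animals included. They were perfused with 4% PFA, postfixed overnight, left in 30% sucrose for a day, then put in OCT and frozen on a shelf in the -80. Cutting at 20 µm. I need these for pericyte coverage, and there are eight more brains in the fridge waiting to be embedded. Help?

This is almost certainly ice crystal damage. Brains freeze slowly on a -80 shelf, so large crystals grow and leave holes. One day in sucrose may have added to it, especially if they hadn't sunk. Poor fixation or excessive perfusion pressure is less likely, but suspect fixation if the brains were soft and pink, or pressure if the holes are vessels lined with endothelial nuclei. For future mice, fresh PFA at about 5 mL/min addresses both.

Your eight unfrozen brains should be fine. Keep them in 30% sucrose in PBS at 4°C until they sink, usually two to three days for mouse and longer for rat. Blot them, let them sit in OCT for 15 minutes, then lower the mold into isopentane chilled on dry ice to between -40 and -50°C. Once the block is white, move it to dry ice, then store it sealed at -80. Powdered dry ice packed around the mold also works.

Freeze one spare or naive brain first. Let it equilibrate at about -20°C in the cryostat for 30 minutes, cut a few sections, and check them straight away. Intact tissue confirms the diagnosis, and you can do the other seven. If holes persist, cut an unfrozen brain at 40 to 50 µm on a vibratome. Holes there point back to the perfusion, while clean sections mean you can cut the rest that way and stain them free-floating, which works well for CD13 with CD31 or lectin.

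Refreezing won't repair the existing blocks. Use them to work out antibody dilutions, but leave them out of the coverage analysis, since torn vessels distort the overlap between pericyte and endothelial signal. Check now whether the remaining eight cover all your groups, so you can arrange replacements early.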